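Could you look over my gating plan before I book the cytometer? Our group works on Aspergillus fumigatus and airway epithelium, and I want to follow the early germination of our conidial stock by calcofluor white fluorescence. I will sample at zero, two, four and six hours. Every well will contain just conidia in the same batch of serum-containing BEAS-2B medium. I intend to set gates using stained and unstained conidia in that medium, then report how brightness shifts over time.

Go ahead with the gates you propose. Your controls and samples are both conidia in the same medium without host cells, so the controls represent what you are measuring.

Cell-free gates become misleading when A. fumigatus conidia are cocultured with BEAS-2B cells and weak calcofluor staining is taken to mean internalization. In serum, most of those conidia read as negative while still outside the cells, which greatly inflates apparent uptake. Your wells contain no epithelium, and you are drawing no conclusion about entry, so you have no need for membrane labeling or confocal scoring.

Use the unstained conidia to define background and the stained zero-hour conidia to define starting brightness. Keep the dye concentration, staining time and instrument settings constant across the series. At each time, record the fluorescence distribution along with scatter, and compare it with the starting population. Describe the result as the change in wall staining as germination proceeds.

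Book the cytometer and run all four time points as planned.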